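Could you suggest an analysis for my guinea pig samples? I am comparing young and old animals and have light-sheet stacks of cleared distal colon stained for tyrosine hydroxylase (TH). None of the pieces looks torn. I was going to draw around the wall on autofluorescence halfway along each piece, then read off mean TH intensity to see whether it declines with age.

Before drawing anything, reconstruct both channels as 3D surfaces and examine every side, blinded to age. Outer muscle can peel off unnoticed, taking the myenteric plexus along and potentially mimicking an age-related decline. Look for steps down to bare submucosa, and keep only wall with complete myenteric and submucosal plexuses, however dim. With TH displayed, cut away bright bundles arriving from outside, which your outline could retain. Exclude mucosa and lumen, then divide summed TH by retained volume. Neither bias has a known size, so compare trimmed and untrimmed values.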